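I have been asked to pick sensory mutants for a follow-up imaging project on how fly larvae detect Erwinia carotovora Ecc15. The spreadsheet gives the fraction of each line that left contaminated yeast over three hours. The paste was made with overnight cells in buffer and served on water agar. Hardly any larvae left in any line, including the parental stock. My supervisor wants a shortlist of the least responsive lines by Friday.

I cannot rank sensory defects when even the parental stock stays. Water agar probably left them nothing to detect, because stationary-phase Ecc15 apparently needs nutrients from the plate to make its cue, and yeast paste does not suffice. I will rest the patches on LB agar for 30 minutes, add parental larvae and count departures for at least 2.5 hours, with water agar alongside. Once they leave contaminated yeast on LB but stay on clean yeast, I will retest the mutants that way. The imaging shortlist must come from those counts.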